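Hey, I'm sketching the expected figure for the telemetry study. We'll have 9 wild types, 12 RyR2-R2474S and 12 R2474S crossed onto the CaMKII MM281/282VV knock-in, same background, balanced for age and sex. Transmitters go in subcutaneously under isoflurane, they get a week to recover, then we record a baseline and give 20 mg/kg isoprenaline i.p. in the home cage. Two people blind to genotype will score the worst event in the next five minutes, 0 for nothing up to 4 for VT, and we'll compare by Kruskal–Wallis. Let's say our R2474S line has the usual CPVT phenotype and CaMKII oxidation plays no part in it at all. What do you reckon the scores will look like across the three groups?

If I imagine this figure coming out misleading despite clean baselines and blind scoring, my first suspect is a challenge too weak to reveal the phenotype, since there is no exercise. But 20 mg/kg isoprenaline is a very large dose, far above what is needed for maximal heart rate, and intraperitoneal absorption should act within a minute or two. Beta-adrenergic calcium loading is the relevant trigger for leaky RyR2, and these mice are awake, with handling stress added. The stimulus would have to fail in most mutants to erase the difference, which seems unlikely with the usual phenotype. An occasional misplaced injection would show up as a missing heart rate response.

Working back from the opposite failure, could the dose push everyone to the top of the scale? Healthy wild types may throw some ectopic beats, but they rarely develop VT within five minutes, so the separation should survive. Many mutants could reach 4, which would hide a modest difference between the two mutant groups. That limits a claim of equivalence, but it doesn't change the prediction when the true difference is zero.

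I also wonder whether the valine substitutions could protect by disabling CaMKII more generally. They leave calcium/calmodulin activation and Thr287 autophosphorylation available, so the ordinary adrenergic route should still work.

I would sketch wild types mostly at 0 to 1, with an occasional higher point, and both R2474S groups clearly higher and overlapping, with medians of roughly 3 to 4. Many mutants should show couplets or bidirectional or polymorphic VT, with a few low scorers in each group. Kruskal–Wallis will probably be significant, driven by wild type versus each mutant group, while the pairwise comparison of R2474S with the double mutant should show no difference beyond sampling scatter.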